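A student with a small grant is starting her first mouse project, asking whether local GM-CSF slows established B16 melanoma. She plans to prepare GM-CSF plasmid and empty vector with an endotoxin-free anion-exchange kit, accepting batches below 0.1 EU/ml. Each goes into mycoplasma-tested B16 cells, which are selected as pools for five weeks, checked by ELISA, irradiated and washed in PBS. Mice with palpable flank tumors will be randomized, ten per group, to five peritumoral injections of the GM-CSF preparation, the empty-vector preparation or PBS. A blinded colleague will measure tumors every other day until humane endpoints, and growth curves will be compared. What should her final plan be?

If local GM-CSF can slow these tumors, the experiment will reveal it only if the injected cells supply active cytokine while there is still time for a response. Selected pools can retain drug resistance while silencing their transgene, but the ELISA follows the five weeks of selection and would expose that loss. Irradiation comes after the ELISA, so continued secretion is inferred. That inference is reasonably safe, because irradiated B16 cells stop dividing yet generally secrete for days, and five injections renew the supply. Human GM-CSF would be inactive in mice, but an ordinary mouse construct and its matching ELISA leave little room for that mistake.

A false benefit from plasmid endotoxin is very unlikely. The mice receive washed cells, separated from an already clean DNA preparation by weeks of medium changes. Dying tumor cells, foreign selection proteins and repeated needling could all provoke inflammation, but the empty-vector group shares those exposures, and the PBS group shows what the cells themselves contribute. Using pools also makes it unlikely that one peculiar clone explains a difference.

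The larger uncertainty is biological. Established B16 grows quickly and responds poorly to many single immune treatments, so ten mice per group could miss a modest delay. Starting when tumors are palpable gives treatment a reasonable window, and starting earlier would change the question. A negative result would therefore apply to this dose and schedule, without excluding every benefit of GM-CSF.

She should go ahead as planned. The randomized, blinded comparison of growth curves between the GM-CSF and empty-vector groups answers her question, and none of these risks justifies spending a small grant on further purification or additional arms.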